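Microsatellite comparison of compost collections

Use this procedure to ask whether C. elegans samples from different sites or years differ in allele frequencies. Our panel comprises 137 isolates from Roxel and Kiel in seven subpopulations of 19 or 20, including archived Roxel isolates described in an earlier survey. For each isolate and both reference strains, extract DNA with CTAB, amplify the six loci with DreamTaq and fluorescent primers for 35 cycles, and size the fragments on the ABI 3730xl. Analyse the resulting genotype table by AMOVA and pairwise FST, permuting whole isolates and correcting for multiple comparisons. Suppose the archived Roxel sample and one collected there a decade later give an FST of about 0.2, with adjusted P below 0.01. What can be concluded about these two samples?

FST expresses the share of genetic variation that lies between samples. A value of about 0.2 means that roughly a fifth of the variation at these loci separates the two Roxel collections, with the remainder lying within them. The adjusted P value shows that a difference this large would rarely arise from randomly dividing the same isolates into two groups of 19 or 20.

The breeding system deserves a moment's thought. C. elegans mostly self-fertilises, so isolates are largely homozygous and alleles at different loci tend to be inherited together. A test that shuffled individual alleles would count the same information several times and exaggerate significance. Here whole isolates are permuted, which keeps each multilocus genotype intact and preserves those associations in the null distribution. Selfing therefore does not explain away the result.

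The comparison also rests on a common measurement. The archived isolates are extracted, amplified and sized by the same procedure as the recent ones, with the same reference strains, so their allele calls do not depend on matching fragment sizes from the earlier survey. Six loci and about 20 isolates per sample give only an approximate value of FST, but are enough to detect a difference of this size.

The statistic measures differentiation without identifying its cause. Drift through repeated population crashes, recolonisation by other lineages and selection could each produce it, and choosing among them is beyond what this procedure asks.

The archived Roxel sample and the sample collected a decade later differ substantially and significantly in allele frequencies at the six microsatellite loci.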